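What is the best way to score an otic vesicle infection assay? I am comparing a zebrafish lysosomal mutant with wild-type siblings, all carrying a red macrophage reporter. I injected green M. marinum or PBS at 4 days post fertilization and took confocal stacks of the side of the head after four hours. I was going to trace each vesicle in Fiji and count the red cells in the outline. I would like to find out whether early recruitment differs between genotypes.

Your outline needs to take in the tissue around the ear. Tracing the wall works in three-day larvae, but at four days macrophages are less likely to enter and instead build up nearby. An apparently empty ear may therefore have attracted plenty of cells, and two genotypes with different responses could score alike.

There is no validated margin, so derive one from pilot wild types. Plot macrophage density against distance from the wall for infected and PBS-injected fish, and put the outer edge where the curves meet. Fix that width before comparing genotypes, and make sure your stacks cover it.

Save an interior count and a margin count for each fish, with their total as your main outcome. Within each genotype, subtract the mean PBS total from the mean infected total. Then see whether the conclusion holds with slightly smaller and larger margins.

This advice rests on qualitative imaging, and the size of the undercount is unknown. Filming a few larvae from one to five hours after injection will show whether your region captures the arriving cells.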